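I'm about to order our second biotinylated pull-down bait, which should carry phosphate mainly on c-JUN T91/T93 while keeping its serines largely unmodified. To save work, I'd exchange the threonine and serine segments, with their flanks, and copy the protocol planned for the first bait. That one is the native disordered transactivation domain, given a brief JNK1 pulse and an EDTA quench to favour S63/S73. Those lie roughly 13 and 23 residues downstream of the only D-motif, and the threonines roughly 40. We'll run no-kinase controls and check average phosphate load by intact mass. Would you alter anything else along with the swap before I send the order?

The swap rests on the idea that JNK1, held at the D-motif, reaches nearby sites sooner than distant ones. In a disordered chain with only one docking motif, that is physically reasonable. Sites 13 to 23 residues away are far enough to reach the active site, and should meet it more often than sites 40 away. Moving the flanks preserves the prolines that the kinase needs, and no second D-motif is there to favour the relocated serines.

Suppose the new bait returns the expected mass, with about two phosphates added. That could mean T91/T93 have become the fast sites. It could also mean S63/S73 remain fast because of their residue type or flanks, which travel with them. In the native sequence, position and local sequence are confounded, so success with the first bait would not separate these explanations, and neither would intact mass. I think position is likely to matter substantially, but wrong placement remains a risk that the planned check cannot see.

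Suppose instead that little phosphate appears. The closely spaced threonines might simply need a longer pulse, which intact mass would reveal and which requires no new construct. As for the pull-down, new junctions could create or destroy binding sites, but the unphosphorylated swapped bait shares those junctions and controls for binding that does not depend on phosphate.

I could replace the serines with alanines, but that removes residues you want present and unmodified. Turning the threonines into serines might speed labelling, but it would change the very phosphoepitope you are fishing with. Neither sacrifice is justified in advance.

Send the order with the swap alone. Before the first pull-down, digest an aliquot of the pulsed bait and compare occupancy of the threonine and serine segments by LC-MS/MS, using the no-kinase sample as reference. If the threonines dominate, keep the protocol. If both segments are labelled, shorten the pulse, and only if the serines still keep pace or lead, move to the alanine version.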